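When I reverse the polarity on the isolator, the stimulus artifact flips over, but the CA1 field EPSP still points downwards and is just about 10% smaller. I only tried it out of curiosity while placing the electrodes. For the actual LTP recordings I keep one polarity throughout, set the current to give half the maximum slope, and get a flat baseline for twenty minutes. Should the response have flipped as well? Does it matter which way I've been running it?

No, it shouldn't have flipped, and the way you've been running it is fine.

The artifact comes directly from the stimulus current, so it reverses when the current does. The field EPSP comes from the synapses. However the axons are brought to threshold, they release glutamate and positive charge flows into the dendrites, leaving a negative signal in stratum radiatum. Its sign depends on where you record, which is why it turns positive near the cell body layer.

The 10% difference is also expected. Axons are excited most readily near the cathode, so reversing polarity recruits a slightly different set of fibres. Since you keep one polarity and set the current to half the maximum slope, you've already allowed for that, and your existing recordings stand.

Carry on as you are, and note the polarity in your protocol so that nobody switches it during a recording. An artifact that flips while the response doesn't is actually a classic check that the response is biological.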